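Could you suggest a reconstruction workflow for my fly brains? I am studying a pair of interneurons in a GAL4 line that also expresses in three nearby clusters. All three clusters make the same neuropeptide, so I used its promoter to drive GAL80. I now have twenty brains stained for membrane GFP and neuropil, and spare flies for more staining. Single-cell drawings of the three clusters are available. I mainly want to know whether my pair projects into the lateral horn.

Start by finding out which of those clusters actually went dark. Making the peptide does not guarantee enough GAL80 to block your driver, and one cluster can be silenced while the others remain labeled. GFP in the lateral horn could therefore belong to any of four cell types.

Stain your spare flies for GFP and the peptide. Give each type a column on a score sheet, and record its labeled somata in every brain, using position as well as staining. Drop a cluster from consideration only when you have located it and found it free of GFP.

Next, use the drawings to account for the arbors of any clusters that persist. Do not dismiss a cluster because one of its thin fibers is undetectable. Treat the leftover branches as your pair's provisional arbor. If your pair shares its route with a labeled cluster, leave that stretch unresolved.

Before claiming entry into the lateral horn, verify the endings with an independent, narrower driver, and inspect that line for extra somata too. Try 20xUAS-6xGFP if it is faint.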